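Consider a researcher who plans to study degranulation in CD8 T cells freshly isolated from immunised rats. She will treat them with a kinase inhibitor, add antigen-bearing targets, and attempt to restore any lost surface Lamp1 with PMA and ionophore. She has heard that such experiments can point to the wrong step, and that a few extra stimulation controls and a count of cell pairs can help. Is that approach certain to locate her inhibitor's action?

No. It tests whether her rescue experiment is interpretable and whether contact is impaired, but it may leave several steps in contention.

In cultured mouse cytotoxic T cells, PMA and A23187 evoke strong CD69 and only modest Lamp1 exposure. Robust degranulation against ICAM-bearing targets continues to require antigen and LFA-1, so a contact defect can persist through drug treatment and resemble faulty secretion. This is something to anticipate and test in fresh rat cells, particularly as results vary even between laboratories.

She should begin by staining her targets for ICAM-1. Against mouse melanoma cells lacking it, degranulation withstands LFA-1 blockade but still requires talin, most likely because other integrins substitute.

Next, she should expose vehicle-treated and inhibited cells to medium, drugs, targets, and drugs with targets, pairing each condition with rat-reactive LFA-1-blocking antibody or an isotype control. The mouse conditions offer a starting point. Cells spend 5 minutes at 37 °C in twice-concentrated drugs and antibody, then receive targets or medium to reach 10 ng/mL PMA, 1 µM A23187 and 10 µg/mL antibody. They are incubated for 90 minutes at 37 °C with labelled anti-Lamp1 and then stained for CD69.

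Most depends on the vehicle-treated cells. If drugs alone bring their Lamp1 near its maximum, an unrescued defect can reasonably be placed in the granule pathway. If targets add substantially more, conjugates are worth measuring next. She should mix differently labelled T cells and targets 1:1, spin at 100 × g, incubate for 90 minutes at 37 °C and resuspend in 2% paraformaldehyde. Double-positive events divided by all T cell events gives the conjugate fraction, with LFA-1 blockade as a reference.

A reduction establishes impaired contact, although a granule defect could accompany it. She should pursue adhesion in that case, and otherwise turn to local TCR signalling, integrin pulling, granule delivery and fusion.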